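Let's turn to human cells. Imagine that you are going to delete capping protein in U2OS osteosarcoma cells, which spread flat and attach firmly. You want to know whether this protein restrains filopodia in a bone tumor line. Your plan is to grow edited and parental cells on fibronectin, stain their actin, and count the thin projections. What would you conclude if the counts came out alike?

You could conclude only that there is no excess on fibronectin. Here is why. Mouse NIH 3T3 fibroblasts without capping protein look negative on that coating, where they pile up stress fibers and focal adhesions. Put the same cells on bare glass or poly-L-lysine and they bristle with filopodia. That is established for 3T3 cells. Your U2OS cells might do likewise, so you test them.

Plate both genotypes on fibronectin and on uncoated glass, keeping serum and timing equal. Fix gently, stain with phalloidin, and count. Film some live cells too, because a poorly attached cell can leave retraction fibers as its edge withdraws, and you want projections that grow outward.

Now compare the knockout's excess over parental cells on each surface. If it is bigger on glass, you have shown masking, without learning its mechanism, and you keep both surfaces. If it is clear and similar on both, fibronectin will do. And if it is absent on both? Glass collects matrix proteins, so move on to poly-L-lysine, and claim a negative only for the surfaces you tried.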